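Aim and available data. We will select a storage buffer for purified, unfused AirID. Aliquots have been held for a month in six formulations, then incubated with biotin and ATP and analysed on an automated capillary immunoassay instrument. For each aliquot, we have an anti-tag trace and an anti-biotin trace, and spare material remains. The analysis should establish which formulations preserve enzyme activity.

We will not score the biotin peak at AirID's own size. Unlike BioID and TurboID, unfused AirID shows no detectable self-labelling when active, so every buffer could appear to fail. Instead, we will incubate equal amounts of spare enzyme with biotin, ATP and an AviTag substrate of clearly different size. Our measure of catalysis will be the substrate's biotin peak area minus that of a no-enzyme control. Because evidence for the absent signal is limited to conventional blots, we will inspect the existing traces for faint self-labelling without ranking buffers by it.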